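A non-targeting RNA is meant to show normal reporter expression in a gene-silencing screen. It can lower expression itself, however, possibly through a chance match to a host gene. Hits that lower it equally then seem to leave it untouched.

Similarly, malaria parasites engineered to lose a transport protein on drug withdrawal can transport poorly even on the drug, perhaps because expression is incomplete. The protein then looks unimportant. Both references have already moved in the direction being tested.

**Exercise**

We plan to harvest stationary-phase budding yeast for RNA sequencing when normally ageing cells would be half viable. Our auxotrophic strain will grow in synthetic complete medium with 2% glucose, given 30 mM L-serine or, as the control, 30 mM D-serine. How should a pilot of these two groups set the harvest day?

**Solution**

The schedule rests on a treated reference, which may share the treatment's effect. Like the RNA and the drug-fed parasites, the D-serine culture is already shifted, so its midpoint would put the harvest too late.

Although it cannot replace L-serine nutritionally, D-serine prolongs survival at 10–30 mM, less than L-serine does, and has no apparent effect at 5 mM. The reason is unknown, and the evidence comes from one strain.

Pilot untreated cultures alongside both isomers at 5, 10 and 30 mM, in triplicate. Check each D-serine curve against the untreated one, choose the day when untreated viability reaches half, and include untreated cells in the harvest.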